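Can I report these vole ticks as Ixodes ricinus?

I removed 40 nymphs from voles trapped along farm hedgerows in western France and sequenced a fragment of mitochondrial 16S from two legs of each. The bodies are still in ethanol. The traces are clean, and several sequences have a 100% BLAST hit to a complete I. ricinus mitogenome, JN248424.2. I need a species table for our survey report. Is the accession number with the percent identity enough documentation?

That accession is what catches my eye. JN248424.2 is labelled I. ricinus, but its 16S region matches I. acuminatus, a plausible tick on voles. A complete mitogenome can give you the wrong name, and no identity cutoff rejects a perfect match.

First, list the species expected on your hosts, with synonyms, and check that each has 16S references. A missing species cannot produce a competing hit, so fill gaps by sequencing identified vouchers.

Next, collect several independent, morphologically identified references per species. Align them with your reads and the mitogenome, trim everything to your amplicon, and build a bootstrapped maximum-likelihood tree. The deciding question is whether your top hit clusters with the other I. ricinus. Set aside any record that joins another species or lies far from its own, then repeat the search.

Finally, have the bodies keyed and sequence COI, which draws on different records. Look also for I. redikorzevi, a proposed synonym of I. acuminatus. Report a species where the evidence agrees. Otherwise, give a provisional name and keep the specimen.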